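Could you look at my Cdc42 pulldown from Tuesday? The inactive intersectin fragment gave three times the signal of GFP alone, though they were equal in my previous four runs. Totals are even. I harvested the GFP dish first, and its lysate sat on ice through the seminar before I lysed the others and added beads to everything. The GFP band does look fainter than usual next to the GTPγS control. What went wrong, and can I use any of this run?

Most likely, your GFP control lost its Cdc42-GTP during the seminar. GAPs keep driving hydrolysis in lysate, even on ice, so the active pool falls while totals stay even. That fits the faint GFP band and would make the inactive fragment look artificially high.

Exclude every comparison with GFP from this run, and record why. Any other samples that were lysed together and given beads promptly can still be compared with each other, but keep them out of your GFP-normalised averages. Your previous four runs stand.

Next time, lyse all the dishes together, clear for one to two minutes in the cold and add beads straight away. If you need a break, snap-freeze all the cleared lysates. I'd only sequence the fragment prep if the increase persists with matched timing.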